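When does finding nothing mean that nothing happened?

A person viewing a motion illusion shows a brief narrowing of the pupil, possibly related to perception, which starts to reverse after about a second. An analyst who discards that second as a light reflex sees only the recovery, and may report that the illusion widens the pupil.

Small fibrin clots injected into the artery feeding a rat's brain lodge in its vessels, but can disappear within a day by an unknown route. Sections cut the next day look as though no clots ever arrived.

Both observations begin after the event has passed.

Exercise

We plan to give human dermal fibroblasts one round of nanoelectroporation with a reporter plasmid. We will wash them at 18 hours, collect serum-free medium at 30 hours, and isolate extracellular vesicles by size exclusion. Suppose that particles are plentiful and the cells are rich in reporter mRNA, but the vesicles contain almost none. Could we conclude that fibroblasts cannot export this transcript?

Solution

Here too, a brief trigger is judged through one delayed window, which understates any response that subsides in the meantime. The pulse corresponds to the image or the injection, and the wash to the discarded second. Fibroblasts that exported well for half a day would be rejected as incapable. The result would establish only that vesicles from hours 18–30 carry little transcript.

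In human adipose-derived mesenchymal stem cells, vesicle mRNA peaks alongside cellular mRNA at about 8 hours, before particle release peaks at about 12, and falls while both remain high. Fibroblasts may differ, so measure their timing without assuming an export delay. Collect and replace the medium every 4 hours from poration to 32 hours. Count particles, N, and transcript copies, M, after DNase treatment, with controls lacking reverse transcriptase. A missed burst should appear as high early M/N. If it does, harvest from time zero until further intervals add much to N and little to M.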